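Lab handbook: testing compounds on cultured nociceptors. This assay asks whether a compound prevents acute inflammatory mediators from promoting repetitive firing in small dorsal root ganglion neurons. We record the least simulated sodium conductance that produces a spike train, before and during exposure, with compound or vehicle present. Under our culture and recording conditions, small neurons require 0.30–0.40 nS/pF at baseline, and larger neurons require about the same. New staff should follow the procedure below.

Small neurons give a weak signal when they begin close to repetitive firing, because their threshold can barely fall. Ours begin as high as larger cells, so that concern does not apply.

1. Record small neurons as usual, since they are the population of interest and have ample room to shift.
2. Find the minimum conductance giving more than three spikes at each condition's own rheobase, because stimulus strength affects the answer.
3. Subtract the exposure value from baseline, since differences remain usable at zero.
4. Compare compound with vehicle, accounting for baseline, to estimate protection.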